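**Allocating replicates**

Whatever an inherited background adds to a measurement, it adds again in every replicate from that stock.

One mutant worm stock develops slowly on certain food bacteria because of an unlisted defect in copper uptake. Timing hundreds more animals would only strengthen the mistaken case against the mutation for which the stock was ordered.

Another worm stock sleeps about normally despite lacking a gene needed for normal sleep, because its background conceals the loss. Outcrossing reveals the shortfall, whereas larger samples would not. Both errors yield to a change of background.

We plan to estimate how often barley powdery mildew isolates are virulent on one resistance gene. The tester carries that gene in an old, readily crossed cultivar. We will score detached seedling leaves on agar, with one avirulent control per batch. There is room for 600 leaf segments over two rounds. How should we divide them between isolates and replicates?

Every segment shares the old cultivar's genome, as every worm shares its stock's. If that genome weakens resistance, any allocation will overestimate virulence.

This needs checking in our barley, but it occurs in canola blackleg. Avirulent isolates scoring 3–4 out of 9 against LepR1 in Topas can score 7–8 in a Westar-derived background. The cause is unknown, and the effect varies by isolate, so one good control cannot exclude it. Budget for a second background before extra replicates.

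1. Obtain the gene in a barley known to express it strongly, with that line's susceptible parent.
2. In round one, include several avirulent references and a virulent one on both testers.
3. Limit isolate numbers so that round two can retest all high scorers on the strong line and its parent.
4. Calculate frequency from confirmed calls, listing unresolved isolates separately.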